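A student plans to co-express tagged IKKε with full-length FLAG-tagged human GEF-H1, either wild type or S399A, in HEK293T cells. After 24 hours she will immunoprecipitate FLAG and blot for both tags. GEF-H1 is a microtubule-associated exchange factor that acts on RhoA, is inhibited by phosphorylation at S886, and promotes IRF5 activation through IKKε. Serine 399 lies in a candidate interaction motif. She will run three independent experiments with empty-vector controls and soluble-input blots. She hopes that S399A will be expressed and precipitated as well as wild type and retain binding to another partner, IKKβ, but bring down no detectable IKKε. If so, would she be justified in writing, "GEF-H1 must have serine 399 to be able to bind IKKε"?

The hoped-for result would dispose of several ordinary concerns. Equal soluble expression and FLAG recovery would exclude a shortage of bait, the inputs would show that IKKε was available, and empty vector would control for sticking to the beads. Retained IKKβ binding would argue against wholesale misfolding, though not against a local structural change.

The proposed sentence, however, claims that the mutant cannot bind, whereas the assay measures what remains bound after lysis and washing. Once free IKKε is washed away, dissociating complexes are not replaced. Suppose the washes take twenty minutes and the wild-type complex has a half-life of ten. A quarter survives, enough for a good band. If S399A merely speeds dissociation fivefold, about a thousandth survives, some 250 times less, and the band could easily vanish. Those numbers are illustrative, but a fivefold change costs only about 1 kcal/mol, roughly what losing one serine hydrogen bond might cost. At overexpressed concentrations, that same mutant could still be substantially bound inside the cell.

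Neither replication nor the IKKβ control removes this possibility. Three experiments would reproduce the same detection threshold, and IKKβ has its own contacts and dissociation rate. A blank lane is therefore compatible with both modest weakening and complete loss of binding.

The effect could also be indirect. If S399A changed microtubule association or S886 phosphorylation, GEF-H1 might encounter IKKε less often or spend more time in an unfavorable state while remaining able to bind it. Soluble-input blots would not reliably reveal either change.

The experiment is worth running as designed, but it would not justify the proposed sentence. She should write, "The S399A substitution reduced co-immunoprecipitation of IKKε with GEF-H1 to undetectable levels in HEK293T cells, while association with IKKβ was retained."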